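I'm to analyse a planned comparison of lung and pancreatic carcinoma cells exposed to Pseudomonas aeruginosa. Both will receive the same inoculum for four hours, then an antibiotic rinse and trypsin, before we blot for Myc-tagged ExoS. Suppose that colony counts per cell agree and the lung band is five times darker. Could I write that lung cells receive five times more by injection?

I would be naming a whole fraction after one thing in it. Whatever else stays in that fraction then gets counted too. Seaweed chemists face this when they weigh a calcium precipitate as alginate, although other polysaccharide comes down with it.

My fraction is everything hidden from trypsin, including ExoS inside engulfed bacteria or released by them. If lung cells engulf more, I would exaggerate their injection advantage, or even invent it.

Equal binding can't rescue the claim. This supposedly extracellular organism can enter one line several times more readily than another, and the band probably reflects that in part. Colony counts merge inside with outside, so I'll request matched slides: one colour for bacteria accessible before permeabilization, and another for all bacteria afterwards. I'll count both populations in about 150 cells per condition across independent infections. If internal bacteria also differ about fivefold, I'll write "greater cell-associated ExoS accompanied greater internalization". If uptake is similar, injection remains a reasonable interpretation.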